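Dear colleague,

A gap of a few hundred bases between two catalogued intervals can hold nearly all the evidence that a gene has lost its parent-specific DNA methylation. The catalogue's borders are approximate, so anyone scoring only inside them understates the loss, however well the gap was sequenced.

Likewise, the junction protein claudin-23 can run at several times its predicted size on blots of colon cells, probably because it stays in clusters. Trim the membrane to the predicted size, and it seems absent. Both procedures let a prior description decide which real observations count. Now consider your project.

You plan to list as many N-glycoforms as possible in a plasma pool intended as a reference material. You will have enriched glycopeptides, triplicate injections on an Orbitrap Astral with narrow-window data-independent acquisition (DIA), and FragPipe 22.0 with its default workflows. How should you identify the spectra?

A library built from data-dependent runs would put another prior description in your way, and whatever it omits would disappear regardless of signal. Your catalogue, or strip of membrane, is the modification database UniMod. Your reference pool would look much simpler than it is.

The default glyco-N-DIA workflow exports only glycans with UniMod identifiers, so expect to lose nearly half your identifications. More runs or a longer glycan list cannot bypass this.

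Search the DIA spectra directly in Byonic, deriving precursor mass and charge from the MS1 survey scans. DIA-Umpire followed by MSFragger finds only about a quarter as much. Use 3 Th windows, allow two precursors per scan, and filter each run to a 1% false discovery rate. Require repeat detection, and inspect important glycan assignments, because that error rate covers only peptides.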